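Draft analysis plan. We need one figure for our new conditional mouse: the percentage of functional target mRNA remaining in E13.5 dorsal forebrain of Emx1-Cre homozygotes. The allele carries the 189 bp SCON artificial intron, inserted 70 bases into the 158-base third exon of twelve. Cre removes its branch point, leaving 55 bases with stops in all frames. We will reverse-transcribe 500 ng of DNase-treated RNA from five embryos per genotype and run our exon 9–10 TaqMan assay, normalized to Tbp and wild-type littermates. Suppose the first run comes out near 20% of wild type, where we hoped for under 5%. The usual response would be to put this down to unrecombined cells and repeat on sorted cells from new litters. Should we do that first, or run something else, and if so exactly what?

Unrecombined cells are plausible, since vessels, meninges and incoming interneurons lie outside the Emx1 lineage. Much earlier sampling would risk incomplete recombination, and much later sampling would include more immigrant cells. At E13.5, Cre has been active for about three days and those populations are still a minority. They could contribute, but I cannot assume they explain 20%. Genomic DNA is unlikely after DNase, and ordinary Tbp variation would not explain a fourfold gap.

What does exon 9–10 actually count? It detects any transcript containing those exons, functional or not. A stop very near the start can escape nonsense-mediated decay through reinitiation, and one near the end escapes for lack of downstream junctions. Exon three of twelve should generally favor decay, but decay is often incomplete. Fully recombined cells could therefore give 20% while making no functional message, and sorting would leave that ambiguity intact.

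Could altered splicing rescue function? Retaining the 55 bases introduces stops. Skipping the whole exon removes 158 bases, and losing either portion removes 70 or 88. None is a multiple of three, so all shift the frame, yet all would register downstream. An in-frame cryptic splice remains possible, though nothing here points to one.

The distinguishing feature of functional message is thus base 70 of exon three joined directly to base 71. That sequence is identical in wild type and correctly spliced, unrecombined SCON, so it gives a direct comparison. It also keeps the figure about dorsal forebrain, which sorting would not.

I would hold off on new litters and run a TaqMan assay on the existing cDNA with its probe across that 70/71 junction, normalized to Tbp and wild-type littermates, and report that percentage. I would confirm that it rejects a synthetic template containing the 55-base insert, and run an exon 2 to 4 RT-PCR, sequencing unexpected bands. I am confident this is the right measurement, though it may not fall below 5%.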